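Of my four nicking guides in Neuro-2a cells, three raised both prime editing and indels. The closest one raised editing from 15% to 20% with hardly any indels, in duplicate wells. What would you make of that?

My best bet is that the closest guide is acting as a PE3b guide. If its spacer or PAM matches only the edited sequence, it nicks after the edit has been written. The two strands are then rarely nicked together, so you get the benefit with few indels.

Align the spacer you actually ordered against both alleles to separate the possibilities:

- If it matches only the edited allele, it's PE3b, and I'd keep it.
- If it matches both, it may simply be a weaker guide, or its position may favour clean repair. Testing it with Cas9 nuclease would show whether it's weak, though you needn't know that to use it.
- If it matches only the unedited allele, the gain is harder to explain, and I'd suspect well-to-well variation.

The low indels are more convincing than the improvement, since transfection differences alone can turn 15% into 20% in duplicate wells. Repeat it against the pegRNA alone in three independent transfections, keeping total DNA constant with a non-targeting guide. Make sure the analysis window covers both nicks, and count only edited reads without indels.

If the gain holds, use this guide, especially for pooled experiments. One of the others is worthwhile only if it edits substantially better and you can screen clones.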